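A cell biologist would assume that a protein which blocks the signalling switch Rho must lower a cell's total active Rho. Yet in blood vessel cells, DLC1 can block activation at the bottom membrane while activity elsewhere keeps the total up.

Plant breeders meet this too. A resistance gene can greatly reduce a virus and the yellowing it causes, but leaves still curl, so a combined severity score barely improves. Both measures bury a specific effect among other things.

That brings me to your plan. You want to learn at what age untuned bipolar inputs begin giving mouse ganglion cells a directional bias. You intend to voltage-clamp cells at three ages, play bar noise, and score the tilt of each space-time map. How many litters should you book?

Your current is also a total, and totals conceal how their contributors differ. Timing gradients survive as tilt, but each input's shape is lost among its neighbours, as yellowing is behind curling. You could date the onset too late, however many litters you used.

In models, inputs with identical kinetics give nearly as much selectivity through size, orientation or surround, without a distinctive map. So budget for imaging glutamate release from individual inputs as your main experiment. Use small regions and 20 µm bars at several orientations, and regress shape and timing against position along the preferred axis. Pilot this at each age, and let the variation between litters set your numbers.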